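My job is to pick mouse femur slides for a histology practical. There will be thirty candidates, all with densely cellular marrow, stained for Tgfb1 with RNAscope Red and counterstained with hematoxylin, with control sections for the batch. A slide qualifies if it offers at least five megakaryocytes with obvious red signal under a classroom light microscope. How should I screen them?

I'll be searching for colour in a dark, congested field, where faint things get lost and prominent ones survive. That matters whenever an answer depends on the faint things. In marrow, packed nuclei hide dots in small cells, so a census of expressing cells needs the red product's fluorescence, viewed through TRITC/Cy3, before anything is called negative.

The masking will very likely occur on these slides too. But a slide qualifies on its conspicuous megakaryocytes, and uncovering any number of hidden positives couldn't move it from one pile to the other. I'm making no claim about the remaining cells.

Ordinary brightfield is the right screen. I'll check the batch controls, find megakaryocytes at low power on a classroom microscope, confirm their red signal at 40×, and accept each slide as soon as I reach five.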